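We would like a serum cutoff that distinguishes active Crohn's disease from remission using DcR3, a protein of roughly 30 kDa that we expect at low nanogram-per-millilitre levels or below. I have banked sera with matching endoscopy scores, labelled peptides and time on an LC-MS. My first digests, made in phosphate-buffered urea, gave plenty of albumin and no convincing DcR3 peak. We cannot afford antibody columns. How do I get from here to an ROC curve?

Your cutoff depends on getting DcR3 away from albumin. Use acetonitrile precipitation on fresh aliquots **diluted only with water**.

Adding an equal volume of solvent to your present mixture would fall short twice. Albumin is still incompletely precipitated at 50%, and phosphate lowers the percentage at which small proteins precipitate, so adding more solvent would sacrifice DcR3. Water leaves a window around 60–65%. Drop the urea too, since it may hold albumin in solution and acetonitrile does the partial unfolding for you.

1. Start with a spiked serum pool. Combine 100 µL with 100 µL of pure water, then mix in 300 µL of acetonitrile.
2. Sonicate in a 20 °C bath for 10 minutes, centrifuge for 10 minutes at 12,000 × g, and vacuum-dry the supernatant.
3. Repeat at 45, 50, 55, 65 and 70%, adding 200 µL × f/(1 − f) of solvent for each fraction f. The evidence on salt is qualitative, so you need to confirm the window at your dilution.
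4. Check both fractions by stained gel and DcR3 immunoblot. Take the lowest percentage that removes albumin while keeping DcR3 soluble. If none works, try more water first.
5. Add a size-exclusion step, which you will probably need near 1 ng/mL, then digest and add your labelled peptides.
6. Determine recovery by comparing intact DcR3 added before precipitation with the same amount added to the supernatant. Your peptides cannot account for protein left in the pellet.
7. Establish the quantification limit, then prepare patient samples in replicate, mixing both groups within batches. Allow for single measurements varying by about a third.

Now build the ROC curve from each patient's mean. Choose a cutoff within the quantifiable range and test it in separate patients. Do not borrow an ELISA threshold, because the two assays may agree only moderately.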